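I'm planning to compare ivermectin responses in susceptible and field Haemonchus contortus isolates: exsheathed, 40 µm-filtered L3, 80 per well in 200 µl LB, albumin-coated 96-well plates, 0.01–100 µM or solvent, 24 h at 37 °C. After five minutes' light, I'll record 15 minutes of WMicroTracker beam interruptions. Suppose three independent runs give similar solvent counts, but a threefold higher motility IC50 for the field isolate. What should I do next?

Beam counts could level off if so many larvae crossed a beam together that stopping some made little difference. However, L3 are under a millimetre long and only about 20 µm wide, so 80 cover roughly a few percent of the well floor, and the narrow beams should register mostly separate crossings. Both isolates also have the same loading and similar solvent counts, so modest compression would shift both curves in the same direction. To create a threefold gap, it would need to hide a large difference in baseline activity, which is unlikely at this density.

The reproducible shift therefore indicates that the field larvae are less sensitive to ivermectin. Normalize each isolate to its own solvent wells, fit each run separately, and report the IC50 ratio with a confidence interval calculated from the three paired log IC50 differences. Because larval motility does not translate directly into efficacy against adult worms, your next experiment should be a faecal egg count reduction test in the source flock, to establish whether ivermectin treatment is failing.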